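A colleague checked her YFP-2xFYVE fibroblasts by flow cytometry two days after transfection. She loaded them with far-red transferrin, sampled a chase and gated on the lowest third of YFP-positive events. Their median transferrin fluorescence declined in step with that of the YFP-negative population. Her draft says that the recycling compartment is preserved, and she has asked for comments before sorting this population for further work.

The cytometer cannot support that sentence, because it measures total transferrin without locating it. Expressed 2xFYVE can mask PI3P and eliminate the pericentriolar Rab11a cluster, much as Vps34 inhibitors do, with no change in release. Her gate offers no assurance, as lower expression can also disrupt central delivery.

She should image cells across that brightness range after a 45-minute transferrin load, taking confocal stacks of Rab11a and γ-tubulin. The claim stands only if a transferrin-filled cluster persists as it does in untransfected, YFP-only and double C215S controls.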